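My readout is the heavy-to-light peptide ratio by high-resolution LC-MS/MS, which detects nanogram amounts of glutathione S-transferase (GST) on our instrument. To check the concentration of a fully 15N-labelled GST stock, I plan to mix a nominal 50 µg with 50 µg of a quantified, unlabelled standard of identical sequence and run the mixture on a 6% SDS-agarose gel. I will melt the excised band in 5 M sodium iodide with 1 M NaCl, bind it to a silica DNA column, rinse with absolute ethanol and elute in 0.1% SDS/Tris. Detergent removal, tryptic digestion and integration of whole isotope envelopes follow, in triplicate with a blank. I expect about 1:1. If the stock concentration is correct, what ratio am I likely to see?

Because you mix the two proteins first, a later step can shift the ratio only by treating heavy and light GST differently, adding signal to one, or leaving too little to measure.

SDS coats both forms alike, and their mass difference of about 1.2% is far too small for a 6% agarose gel to resolve, so your excised band should contain both. Sodium iodide does more than dissolve agarose, since any iodine formed by oxidation can modify tyrosines, particularly during warming. That would deplete some peptides, but equally in both forms, as would methionine oxidation or incomplete digestion.

The silica column is designed for DNA, and protein recovery through binding, ethanol rinsing and SDS elution could be poor. However, the surface cannot meaningfully distinguish nitrogen isotopes. You start with 100 µg, so even 0.1% overall recovery leaves 100 ng, which is within your detection capability. Residual salt or SDS could suppress ionisation, but the heavy and light peptides essentially co-elute and would be suppressed together.

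Stray unlabelled GST could matter if recovery were very low, and your blank covers that. The label also changes the shape of the isotope envelope, which would bias a comparison of single peaks, but you are integrating whole envelopes. Finally, the instrument compares molecules rather than masses, so a true 50 µg of the heavier protein contains about 1.2% fewer molecules, a difference probably within your pipetting error.

If the stock concentration is correct, you should therefore see a heavy-to-light ratio of about 1:1, or strictly about 0.99 for equal true masses. Go ahead as planned.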